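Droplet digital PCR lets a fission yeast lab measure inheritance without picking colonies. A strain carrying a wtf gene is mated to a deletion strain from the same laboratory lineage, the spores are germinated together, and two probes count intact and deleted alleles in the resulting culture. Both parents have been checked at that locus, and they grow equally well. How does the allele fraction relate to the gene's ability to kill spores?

Meiosis makes both classes equally. Carriers survive, while noncarriers die with probability k unless they inherit a protective paralog, as a fraction p do. Survivors therefore stand at 1 to 1 − k(1 − p), giving T = 1/[2 − k(1 − p)].

Shared ancestry cannot guarantee p = 0, because gene conversion during ordinary crosses can create such paralogs. If both parents carry one, T is 50% whatever k is. Before mating, fully sequence the closest paralogs, especially antidote-only ones, in both parents using unique flanking primers. Replace stocks showing driver-derived tracts, and compare crosses to confirm suppression.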